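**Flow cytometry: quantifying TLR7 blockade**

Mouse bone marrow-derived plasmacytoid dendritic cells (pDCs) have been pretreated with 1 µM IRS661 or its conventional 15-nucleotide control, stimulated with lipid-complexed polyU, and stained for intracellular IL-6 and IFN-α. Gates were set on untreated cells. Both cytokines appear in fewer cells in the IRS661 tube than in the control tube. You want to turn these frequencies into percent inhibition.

**Likely problem.** Your reference tube may be too high. Although described as inactive, the 15-mer can make mouse pDCs produce IL-6 and IFN-α by itself at 1 µM, and it can increase polyU-driven IL-6. Dividing by that inflated response flatters IRS661. Agonist-driven IFN-α may look normal throughout, and untreated cells cannot reveal what the oligo does alone.

**Remedy.**

1. Replace the 15-mer with a scramble of IRS661, a fully phosphorothioated 20-mer of identical base composition. It should lack the 5′ inhibitory motif, CpG dinucleotides and guanine runs. Choose a previously tested scramble or screen two.
2. Use the scramble and IRS661 at the same concentration, beginning at 1 µM.
3. Prepare nine conditions by crossing vehicle, scramble and IRS661 with medium, lipid alone and complexed polyU.
4. Stain all nine for both cytokines, keeping gates and secretion-block timing constant. Repeat with independent cultures.
5. Accept the scramble only if both cytokines remain at baseline without polyU and match vehicle with it. The stimulated scramble-to-vehicle ratio should be near one, with uncertainty much smaller than the inhibition you hope to detect.
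6. Subtract the unstimulated vehicle frequency from each stimulated frequency, and calculate inhibition as 1 − (IRS661 / vehicle). Recalculate with the scramble as the denominator. Different answers mean that the control is affecting your result.

**If the control fails.** Replace it if it stimulates, since extra purification is unlikely to help. If it inhibits, as phosphorothioate backbones can at several micromolar, lower both oligos together. Any dose increase requires fresh validation.

**Limits.** Evidence for stimulation by the 15-mer is narrow, its mechanism is unknown, and it has not been established in human cells. You can check it by adding the 15-mer as a fourth treatment. No scramble should be assumed inert until it passes in your assay.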